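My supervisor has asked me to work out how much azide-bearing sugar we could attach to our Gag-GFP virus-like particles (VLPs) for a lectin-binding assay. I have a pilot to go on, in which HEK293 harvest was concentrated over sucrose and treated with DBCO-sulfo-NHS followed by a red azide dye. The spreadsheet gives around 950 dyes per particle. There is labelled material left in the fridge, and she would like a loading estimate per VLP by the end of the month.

I could simply quote 950, but that divides the dye among everything in the pellet, including extracellular vesicles (EVs). I have no grounds to assume equal reactivity just because both membranes come from HEK293 cells. EVs can take almost all of an amine-directed label, and treating every VLP as labelled could overstate the detectably positive fraction some twentyfold. My first job is to see whether EVs leave any dye to assign to VLPs.

I need nanoparticle tracking counts by GFP and by scatter, giving the EV share f = 1 − GFP/scatter. I also need a reaction without DBCO to subtract, giving a corrected mean, M. If EVs have it all, their load is M/f. Were they a fifth of the particles, that would be five times the mean.

To learn whether that load is plausible, I'll set up a mock transfection, purify its EVs and label them just as in the pilot, at the pilot's EV concentration. Their dyes per particle will be E. I mustn't borrow overgrown maintenance cells, because a different culture history could nearly double E.

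Then my VLP loading is (M − fE)/(1 − f). I'll run replicates and propagate the errors in all three inputs. If the interval spans zero, I can't promise any loading.

That subtraction trusts mock EVs to resemble the real ones, so I want to look at the fridge sample too. I'll tally green-only, red-only and dual-colour objects, splitting peaks more than about 200 nm apart, and divide the duals by all green objects. If the red-only share of objects is near f, most EVs are probably labelled, though I can't see unlabelled ones. I'll compare red intensities as well, remembering that an apparently dark VLP might hold tens of dyes.

Should both approaches point to EVs, I'll propose putting the sugar on EVs. If she needs VLPs, we'll have to test another attachment route.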